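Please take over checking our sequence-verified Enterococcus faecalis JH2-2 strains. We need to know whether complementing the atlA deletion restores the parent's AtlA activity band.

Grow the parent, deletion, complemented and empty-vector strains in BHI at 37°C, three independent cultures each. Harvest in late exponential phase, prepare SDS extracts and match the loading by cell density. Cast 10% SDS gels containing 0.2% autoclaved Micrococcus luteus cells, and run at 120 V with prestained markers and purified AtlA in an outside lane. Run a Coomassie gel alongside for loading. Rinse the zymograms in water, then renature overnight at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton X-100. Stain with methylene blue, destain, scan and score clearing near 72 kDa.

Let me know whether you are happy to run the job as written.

A clear band in this gel marks a place where the embedded cell walls no longer take up methylene blue, so I am asking what besides AtlA could leave one near 72 kDa. Enterococcus faecalis makes other peptidoglycan hydrolases, and abundant or wall-binding proteins can sometimes exclude dye without digesting anything. Either source should also appear in the deletion and empty-vector extracts, however. If complementation failed, the complemented lane would look like those two, so background clearing is unlikely to be mistaken for restoration.

I then wonder whether real activity could be missed. AtlA has to be extracted, survive SDS and refold in the gel. It associates noncovalently with the wall through its LysM domains, so SDS should release it, and it needs no separate subunit that electrophoresis would strip away. Micrococcus luteus walls are a suitable substrate, and a water rinse followed by overnight incubation in Triton near neutral pH is a reasonable way to recover activity. Purified AtlA would expose a failure of renaturation, while the parent would expose a failure of extraction.

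Band position deserves a thought, because proteolysis can shorten AtlA and embedded cells can alter its migration. JH2-2 is generally gelatinase-negative, which reduces the processing concern, and the parent and purified protein show where the enzyme actually runs, even if the prestained markers are slightly off. Smaller active fragments would not invalidate a matching full-length band.

Loading by cell density gives me brief pause, since atlA mutants form long chains that scatter light somewhat differently. The parallel Coomassie gel would reveal a meaningful mismatch. Overnight clearing may also saturate, which would matter for measuring how much activity returns, but your question is only whether the band returns.

I am happy to run the job as written. I am confident that the risk of a false call is low, because the existing lanes distinguish restored AtlA from unrelated clearing and from a gel that has simply failed to work.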